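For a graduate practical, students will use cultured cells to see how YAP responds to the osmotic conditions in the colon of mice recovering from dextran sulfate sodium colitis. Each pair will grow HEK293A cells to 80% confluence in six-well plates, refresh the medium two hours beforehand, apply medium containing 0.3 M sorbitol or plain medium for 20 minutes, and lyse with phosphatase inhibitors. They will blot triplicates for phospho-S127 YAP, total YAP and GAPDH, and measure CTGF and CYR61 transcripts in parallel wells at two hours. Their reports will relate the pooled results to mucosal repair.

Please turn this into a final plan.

The handling is sound for a class. Twenty minutes suits phosphorylation, two hours suits these rapidly induced transcripts, and a common confluence limits density effects. Fresh serum can activate YAP and narrow the room for further induction, but both groups receive the same refresh, so it should not create a false difference.

The dose is more troublesome. Adding 0.3 M sorbitol roughly doubles osmolality to 600 mOsm/kg, abruptly drawing water from the cells and crowding their contents. Nothing supplied establishes that recovering colonic epithelium experiences this. A milder challenge could produce a smaller response, none, or one in a different direction, so students risk attributing an acute shock response to repair. Pooling would only make that mistake look more precise.

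There is also a real risk in reading phospho-S127 as an off switch. It retains YAP in the cytoplasm through 14-3-3 binding, which other stress-induced modifications can override. Only part of the YAP pool needs to enter the nucleus to occupy the available TEAD, so phosphorylation and target transcription could rise together. I am unsure which response will dominate at these times, and whole-cell blots would leave students unable to interpret a disagreement.

For the final plan, grow cells to 80% confluence, refresh two hours beforehand, and treat with plain medium, 0.3 M sorbitol or an added 0.1 M condition, all with the same serum content. Lyse triplicates at 20 minutes with phosphatase inhibitors, quantify phospho-S127 relative to total YAP with GAPDH as the loading control, and measure CTGF and CYR61 at two hours. Include parallel coverslips fixed at both times for YAP and nuclear staining. Pool results after normalizing to each pair's control, and have the reports judge YAP activity from localization and transcripts together, presenting any connection to mucosal repair as a hypothesis drawn from acute stress in a kidney-derived line.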